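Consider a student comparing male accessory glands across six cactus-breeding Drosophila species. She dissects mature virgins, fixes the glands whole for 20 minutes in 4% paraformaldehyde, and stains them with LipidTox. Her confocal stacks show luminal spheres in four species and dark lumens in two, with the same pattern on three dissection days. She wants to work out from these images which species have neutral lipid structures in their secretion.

Start with what produces a bright sphere. A lipid structure must exist (L), dye must have access to it (A), and the dye and microscope must detect it (D). Treating each as 1 or 0 gives:

Signal = L × A × D.

A positive sets all three to 1, so four species are settled. A zero implies L = 0 only when A and D are both known to be 1.

Access depends on the gland wall, which can differ between relatives despite identical fixation. If A = 0 for a species, every replicate returns zero regardless of L. Positive relatives test the reagents and imaging, but have their own walls. Stained epithelial droplets lie outside the lumen, so they cannot establish A either. Both dark species are therefore unknown, and the remaining steps follow from the terms.

1. **Set A to 1.** This is the decisive step. Puncture further fixed glands, apply LipidTox at 1:50 in PBS for an hour, and image next to the opening.
2. **Keep L unchanged.** Confirm retained contents in transmitted light, and puncture a positive species to verify that structures survive. Omit detergents and solvents, since they can extract lipid.
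3. **Test D.** Repeat with LysoTracker Deep Red at 1:100 for an hour. Though not lipid-specific, it labels these structures through different chemistry.
4. **Look without dye.** Use bright-field and differential interference contrast (DIC), ideally on living glands too. Packed, unstained globules suggest A was 0, but do not prove lipid content.

Neutral lipid staining of luminal structures gives "present". Exposed contents negative with both dyes, without comparable structures under DIC, give "absent". Disagreement gives "unknown". She should report the intact, opened, DIC and second-dye observations together.

Absence here means no detectable neutral lipid structures, leaving polar or finely dispersed lipid possible. Evidence is too thin to assign a general probability to A = 0, so each dark species needs its own test.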